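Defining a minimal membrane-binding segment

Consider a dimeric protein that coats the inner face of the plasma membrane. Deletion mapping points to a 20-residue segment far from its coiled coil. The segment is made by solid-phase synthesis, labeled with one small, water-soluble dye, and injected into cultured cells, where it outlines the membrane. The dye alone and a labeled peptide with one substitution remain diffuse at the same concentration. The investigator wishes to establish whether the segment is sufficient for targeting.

The label here is a small dye, so the peptide has no protein partner attached that could dimerize it. This settles how much further testing the claim needs.

Extra testing is warranted when a fragment has lost its oligomerization domain and is seen only as an mCherry fusion. Weak association between mCherry molecules can apparently stand in for the missing domain, allowing paired fragments to bind where single ones would fall off. In that case, the fragment should be compared on monomeric and dimerizing forms of one GFP. A synthetic peptide that localizes with no fluorescent protein has no such source of help, and those constructs are unnecessary.

Proceed with the standard analysis. Draw intensity profiles across injected cells, subtract background, and divide the membrane signal by the cytoplasmic signal. Compare this ratio with those for the free dye and the substituted peptide across independent injection sessions. Reproducible enrichment supports the statement that the segment is sufficient for membrane targeting under these conditions. It does not show that the segment performs the parent protein's other activities.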